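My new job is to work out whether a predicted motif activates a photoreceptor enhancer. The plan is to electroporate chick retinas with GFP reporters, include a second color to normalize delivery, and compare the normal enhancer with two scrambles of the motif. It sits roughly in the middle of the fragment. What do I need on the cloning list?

If both scrambles go dark, I'll be tempted to call it an activator site. But the mouse Shh limb enhancer goes dark with substitutions in a region its reporter can do without. The leading explanation is that the broken patch takes the rest down with it. I should check for that discrepancy here.

So I need to delete the motif with its surroundings and electroporate that construct alongside the others. An internal deletion shifts spacing and removes other sites, which I must remember even if everything drops and supports activation.

If only the scrambles fail, I'll flip the segment, scrambled and unscrambled, with two choices of ends. Recovery, with the unscrambled flip active, would tell me context matters.

Even then I can't discard an activator. Chick retina has an enhancer with opposing neighboring sites whose joint deletion changes little. I'd mutate adjacent sites alone and with a scramble, taking brighter or recovered GFP as a hint of repression. Calling the region dispensable in the genome would take an endogenous edit.

I'll clone the deletion now and let inversions wait.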